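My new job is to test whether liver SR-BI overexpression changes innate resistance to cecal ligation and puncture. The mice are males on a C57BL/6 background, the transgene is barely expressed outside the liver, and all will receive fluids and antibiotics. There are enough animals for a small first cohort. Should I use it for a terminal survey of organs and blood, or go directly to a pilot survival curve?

The expression is local, but the receptor handles a resource that the whole body shares. When one consumer takes more, another's reserves can run down unnoticed until an emergency calls on them.

Who else needs HDL cholesterol? The mouse adrenal cortex does. In these overexpressers it can be nearly devoid of lipid before any surgery, despite hardly expressing the transgene, probably because the liver gets the cholesterol first. Corticosterone then rises too little during sepsis. A pilot curve would probably show excess deaths, and I would be tempted to blame innate immunity.

I will take the survey, and make sure that it covers the adrenals. I need Oil Red O sections from about five mice per group, at rest and at 24 hours, counterstained so that I can outline a blank cortex. I also need septic corticosterone from about eight per genotype, since a rise from baseline alone doesn't show adequacy.

The survival study that follows must give each genotype a steroid arm and a vehicle arm. I will inject 6α-methylprednisolone at 1.6 mg/kg with fludrocortisone acetate at 40 µg/kg subcutaneously immediately after surgery, then half doses daily for four days. Converging curves could just mean that steroids hurt the wild-types, so each treated group gets compared with its own vehicle group.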